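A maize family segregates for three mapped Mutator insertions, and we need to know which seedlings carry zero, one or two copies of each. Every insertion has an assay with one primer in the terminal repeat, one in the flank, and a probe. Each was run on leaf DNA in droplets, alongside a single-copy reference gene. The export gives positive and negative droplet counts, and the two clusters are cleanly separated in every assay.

Genotype can be read from abundance here, as the counting process shows.

In bulk PCR from a transposon end, yield scales as relative efficiency raised to the cycle number. Sequencing counts then mostly reflect which junction amplifies well, and one must rely on replication between independently sampled pools. These assays instead score each droplet as positive or negative at the endpoint. The clean separation shows that even the slower reactions crossed the threshold, so efficiency drops out of the count.

Templates enter droplets at random. With a mean of λ templates per droplet, the empty fraction is exp(−λ), which gives λ = −ln(negative droplets / total droplets). Calculate this for the junction and for the reference.

The reference has two copies per diploid genome, so insertion copies = 2 × λ(junction) / λ(reference). Values near zero, one and two identify noncarriers, heterozygotes and homozygotes, and the same scale serves all three insertions. Apply those usual classes, and repeat any sample whose confidence interval fails to distinguish them.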